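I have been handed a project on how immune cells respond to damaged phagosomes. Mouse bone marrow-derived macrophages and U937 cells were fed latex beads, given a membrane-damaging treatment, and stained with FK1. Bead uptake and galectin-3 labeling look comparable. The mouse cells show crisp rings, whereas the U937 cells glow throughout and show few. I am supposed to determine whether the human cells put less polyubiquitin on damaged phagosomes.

That glow matters. FK1 recognizes polyubiquitin in the cytosol, so a coated phagosome could disappear against it. Matching uptake and damage tells me nothing about visibility, and omitting the primary antibody would simply remove the background I need to examine.

I shouldn't assume masking, though. Wild-type Legionella vacuoles can usually be scored in both these cell types intact, at around 55–80% positive. Labs differ over U937 masking, and it is untested for beads. I need my own check.

1. I'll start with intact cells of each type, using wild-type Legionella and dotA as positive and negative staining controls, plus undamaged bead phagosomes. If the controls separate clearly, I'll score intact cells.
2. Using identical, unsaturated settings, I'll calculate contrast as (rim mean − adjacent cytosol mean) / cytosol standard deviation. Would the extra rim intensity on mouse phagosomes show against U937 cytosol?
3. If background swamps the positive control, I'll break fresh cells gently in cold, isotonic, detergent-free buffer with protease inhibitors and N-ethylmaleimide to block deubiquitinases, watching breakage under the microscope. I'll pellet nuclei and unbroken cells at low speed, keeping the beads suspended, then spin the postnuclear supernatant onto coated coverslips, fix, and stain.
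4. Both cell types will get the same handling. I'll exclude bare beads with a membrane marker and score at least 100 phagosomes per replicate, setting the threshold from undamaged ones.
5. I'll confirm that mouse scores are similar before and after isolation and that negatives stay negative. These handling choices are general practice and have not been validated as a protocol.
6. If the gap closes, masking is likely. If it remains, I'll examine damage, timing, ubiquitination, and selective loss of fragile phagosomes.

For as long as the positive control is hidden, my report will say that recruitment could not be reliably assessed in intact U937 cells. Finding masking would neither supply a correction factor nor prove equal recruitment.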